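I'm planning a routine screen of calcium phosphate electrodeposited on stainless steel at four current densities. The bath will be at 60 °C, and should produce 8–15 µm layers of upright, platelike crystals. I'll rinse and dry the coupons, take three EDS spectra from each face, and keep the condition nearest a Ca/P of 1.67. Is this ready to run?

One thing gives me pause: your detector will be looking into a thicket. Radiation leaving a jagged object crosses varying amounts of solid, and easily absorbed signals suffer most, so a ratio can change with shape alone.

Phosphorus X-rays are softer than calcium's, and current density may change your crystals' shape. You might therefore favor a calcium-poor deposit that happens to read high. I can only suspect this for electrodeposits.

With rough anodized coatings, Ca/P from the face can exceed that from a section by up to roughly 0.5, for reasons still unconfirmed, and limited evidence favors the section. Before discarding any condition, take diffraction patterns and your planned spectra. Then embed all four in conductive resin, section and polish, checking that the plates survive. Average the outermost 2 µm of at least three 12 kV line scans each, omitting resin and voids. Keep the quick screen only if its ranking matches the sections and diffraction.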